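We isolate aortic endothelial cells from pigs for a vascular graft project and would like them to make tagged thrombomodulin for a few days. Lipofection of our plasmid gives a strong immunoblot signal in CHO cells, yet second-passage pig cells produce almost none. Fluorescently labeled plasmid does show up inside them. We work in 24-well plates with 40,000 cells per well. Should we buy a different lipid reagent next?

Plasmid is visible inside your primary cells, yet little protein follows. Some may be trapped in endosomes, but DNA that escapes can provoke an antiviral response through TBK1/IKKε, which another lipid would not remove.

Try blocking those kinases with MRT67307. It improves expression about four- to fivefold in human aortic endothelium, but treat its use in pig cells as untested.

Start from 100 ng per well, equivalent to 2.5 µg per million cells. Form complexes for 10 minutes using 0.2 µL P3000 and 0.75 µL Lipofectamine 3000 in 100 µL total Opti-MEM. Add 5 µM inhibitor to the normal growth medium, followed directly by the complexes. Rinse them off within 4 hours and **renew the inhibitor, keeping it on until hour 24**. Wash, and blot at hour 48.

In parallel, run zero and intermediate drug doses at both 100 and 200 ng. Select the least that gives sufficient protein in healthy monolayers. Because plasmid and drug both alter innate immunity, demonstrate recovery before measuring inflammatory responses on the graft.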